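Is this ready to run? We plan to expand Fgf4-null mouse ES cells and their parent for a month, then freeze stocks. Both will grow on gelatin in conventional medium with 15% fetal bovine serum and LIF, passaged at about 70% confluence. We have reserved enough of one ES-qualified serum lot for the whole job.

Batch variation is what people usually fear, and your single qualified lot removes it.

Giving a knockout its parent's medium for weeks does make me check the recipe, because a gene's dispensability can depend on the medium. In prolonged serum-free 2i+LIF, Fgf4 nulls can proliferate very poorly, for unknown reasons, despite MEK already being blocked. People using 2i therefore add 10% serum and withdraw it at least a day before experiments.

Your cells never enter those conditions. They stay in conventional serum and LIF, where Fgf4-null cells are known to self-renew and grow well. Go ahead with the same medium for both lines, passage at your usual confluence, and freeze as planned.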